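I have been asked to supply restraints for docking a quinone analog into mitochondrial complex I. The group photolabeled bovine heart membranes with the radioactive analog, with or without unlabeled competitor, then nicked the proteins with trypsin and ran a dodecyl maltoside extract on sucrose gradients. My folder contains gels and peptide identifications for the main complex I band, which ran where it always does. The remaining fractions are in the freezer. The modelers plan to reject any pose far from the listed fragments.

Rejecting poses assumes my list is complete, yet I only know what stayed with the complex. Could a labeled piece have come away in detergent? Sedimentation goes roughly as mass to the two-thirds power, so a tenth of the mass could leave with just a 7% slowdown. I might never see that. There is little precedent for it, but the freezer lets me find out.

First I need stain and label images of every fraction, pellets included, with and without competitor. Then I need mass spectrometry on each competable band. I cannot dismiss the upper ones as other quinone-binding proteins, because a complex I fragment could be sitting right among them.

I will total each fragment's competable signal over the tube, adjusted for loading, and compare the sum with undigested complex. I will also request an unfractionated digest of labeled, purified complex to look for bands the peak lacks, remembering that purified material may label or cleave differently.

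Every confirmed region will become a loose restraint. Meanwhile, absence from my list should exclude no pose.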